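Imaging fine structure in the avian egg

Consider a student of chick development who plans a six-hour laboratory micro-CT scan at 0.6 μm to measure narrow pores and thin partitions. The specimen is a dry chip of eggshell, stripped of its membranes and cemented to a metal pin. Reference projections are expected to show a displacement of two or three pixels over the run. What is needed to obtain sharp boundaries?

The treatment of motion depends on whether the object keeps its shape. Moist, delicate tissue may not. Early chick embryos in cocoa butter, for example, can show more blur and membrane collapse in a bare tube than in one wrapped in aluminised Mylar, probably because radiant heat from the source deforms them. Shifting the projections cannot repair such changes.

Dry eggshell is a rigid mineral. If its support creeps or expands slightly, every pore and partition travels together, and the distances between them are preserved. Whatever causes the displacement, it is the kind of error that drift correction is designed to remove. The ordinary procedure is therefore the right one, and no reflective wrap is called for.

Let the cement cure fully, clamp the pin securely and allow the source to stabilise. Acquire the main scan, followed by a short reference scan at a subset of the same angles. Match corresponding projections to estimate the shift over time, move each image back by that amount, and measure the pores in the corrected reconstruction.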